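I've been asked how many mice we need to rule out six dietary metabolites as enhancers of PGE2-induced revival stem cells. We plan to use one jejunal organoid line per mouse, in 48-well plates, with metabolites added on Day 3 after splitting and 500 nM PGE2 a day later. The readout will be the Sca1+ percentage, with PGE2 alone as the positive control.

Before counting mice, I notice that we would be dismissing these compounds from a single, rested condition. Anything that works only alongside another stimulus looks useless once that stimulus is gone. Related cheese-starter bacteria can seem equally slow to digest themselves in mild buffer, yet separate when it is warmer, possibly through a membrane difference.

Our stimulus would be splitting, which activates YAP, the driver of the revival state, for roughly 72 hours. A metabolite that merely prolongs this activity would arrive too late. More mice would only make my false negative more precise.

Melatonin enhances PGE2 when added on Day 1 but not on Day 3, probably for this reason. PGE2 alone works at both times, so our control wouldn't warn me. I'll therefore pilot metabolites on Day 1, refresh them with or without PGE2 on Day 2, and harvest on Day 3, including age-matched vehicle wells and 500 µM melatonin as a reference. For each mouse I'll calculate (combination − PGE2 alone) − (metabolite alone − vehicle), and use the spread of those values to set the sample size.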